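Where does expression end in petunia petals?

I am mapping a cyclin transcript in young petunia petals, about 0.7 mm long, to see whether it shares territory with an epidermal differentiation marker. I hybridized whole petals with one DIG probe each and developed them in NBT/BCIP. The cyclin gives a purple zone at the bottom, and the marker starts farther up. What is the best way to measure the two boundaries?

Best answer: Repeat the detection with tyramide-amplified fluorescence before measuring. Purple precipitate shows crowds of expressing cells well but can miss lone ones, so your cyclin may reach into the marker's territory unseen.

Keep your DIG probes on separate petals. After the stringency washes, quench with hydrogen peroxide and block. Apply mouse anti-DIG followed by peroxidase-conjugated goat anti-mouse, washing after both. Develop with Alexa Fluor 488 tyramide under conditions that leave sense controls blank. Give the petals two days in ClearSee with 1% Calcofluor White, then take confocal stacks along their entire length.

Count a cell when clustered dots lie inside its wall outline, and divide its distance from the base by petal length. Comparing those positions between genes gives you the regional overlap.

The evidence for this problem is narrow and comes from SPCH in leaves, so your cyclin may be unaffected. Running matched petals through both detection methods will show whether its boundary moves.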